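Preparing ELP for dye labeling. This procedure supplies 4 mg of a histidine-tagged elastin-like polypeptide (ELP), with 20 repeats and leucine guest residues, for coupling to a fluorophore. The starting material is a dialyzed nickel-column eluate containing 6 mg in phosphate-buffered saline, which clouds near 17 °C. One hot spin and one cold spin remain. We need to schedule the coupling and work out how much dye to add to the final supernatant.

The dye calculation depends on how much protein reaches that supernatant. Short leucine ELPs can remain aggregated far below their clouding temperature, even though longer versions redissolve, so gentle cold mixing may leave your product in the discarded pellet.

1. Warm just until the protein aggregates, spin promptly, and put the pellet straight on ice. Even the bench is above this construct's transition temperature.
2. Add 20 mL of ice-cold buffer. This gives at most 0.3 mg/mL, below the roughly 0.4 mg/mL at which recovery becomes difficult.
3. Before the cold spin, bath sonicate on ice for 30 minutes, replacing melted ice. This breaks up aggregates that cooling leaves behind.
4. Spin a small aliquot cold and run both fractions on a gel. Results differ between laboratories and these numbers are starting points, so confirm that your product is in the supernatant.
5. If it still pellets, add cold buffer and sonicate again before spinning the rest.
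6. Calculate the dye from the measured protein in the final supernatant, because recovery may be incomplete.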